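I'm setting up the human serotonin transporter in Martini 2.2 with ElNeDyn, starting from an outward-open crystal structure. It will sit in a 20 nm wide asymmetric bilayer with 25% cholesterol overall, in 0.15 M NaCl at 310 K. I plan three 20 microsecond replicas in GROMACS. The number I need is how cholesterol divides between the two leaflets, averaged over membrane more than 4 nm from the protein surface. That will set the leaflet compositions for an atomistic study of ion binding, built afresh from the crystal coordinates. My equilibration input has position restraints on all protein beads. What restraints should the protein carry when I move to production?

Begin with the quantity you need, which is cholesterol's division between leaflets well away from the transporter. It depends mainly on the lipids in each leaflet, their packing, and having time for cholesterol to flip. Martini cholesterol typically flips on microsecond or shorter timescales, so three runs of twenty microseconds should sample it reasonably.

The usual practice is to release position restraints for production, leaving ElNeDyn to hold the fold. That network was designed to keep a protein near one reference structure, and it silently assumes you don't need large conformational changes. A transporter does alternate between states, so this would be a serious limitation for studying transport. But you want a bulk membrane property around the outward-open state, and your atomistic model starts again from the crystal. Neither suppressed motions nor small coarse-grained distortions will carry over.

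Could the network bias cholesterol binding at the protein surface? Possibly, but you exclude the nearest four nanometres. A handful of bound molecules will barely deplete a pool of several hundred, and a twenty nanometre box leaves a substantial area beyond your cutoff.

Would keeping the position restraints be better? They would probably change the distant composition very little. However, frozen side chains and a fixed tilt prevent the protein from settling into the bilayer, and fixed reference positions complicate pressure coupling. Backbone restraints are handy for mapping lipid sites in a fixed frame, but you can calculate distances from a moving protein frame by frame.

I would remove all position restraints for production and keep the standard ElNeDyn elastic network, with its usual 500 kJ per mole per square nanometre force constant and 0.9 nm cutoff. I am confident that this choice will not limit your answer. As the one check, plot the distant leaflet fractions against time, discard the initial drift, and confirm that all three replicas settle at the same value.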